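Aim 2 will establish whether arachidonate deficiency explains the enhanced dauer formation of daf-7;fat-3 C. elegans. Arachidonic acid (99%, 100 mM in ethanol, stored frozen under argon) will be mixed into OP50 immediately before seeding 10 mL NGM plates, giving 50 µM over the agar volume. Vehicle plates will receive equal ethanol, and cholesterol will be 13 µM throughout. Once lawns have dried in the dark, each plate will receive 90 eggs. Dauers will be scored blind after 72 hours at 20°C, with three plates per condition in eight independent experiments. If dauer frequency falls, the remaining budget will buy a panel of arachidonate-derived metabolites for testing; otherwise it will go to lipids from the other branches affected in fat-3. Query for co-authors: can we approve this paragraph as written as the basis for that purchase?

The purchase depends on reading rescue as evidence for arachidonate products, and no rescue as evidence against them, so I need both inferences to hold.

Ethanol is also a carbon source and can influence dauer entry. But the dose is 5 µL per plate, or 0.05%, and the vehicle plates match it, so I can let that go. Cholesterol feeds synthesis of the dafachronic acids that oppose dauer, but 13 µM is the standard amount and is equal throughout. Fixed egg numbers limit pheromone differences, 20°C should leave a daf-7 strain room to respond, and eight blind experiments are ample.

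The lawn is alive, so it can metabolise the supplement as well as deliver it, and argon won't prevent oxidation on the plate. Still, OP50 incorporates fatty acids into lipids that worms eat, and the dose is concentrated where they feed. I wouldn't predict failed delivery, though I'd want evidence of uptake before spending on a negative result.

What happens to the arachidonate once eaten? The fat-3 mutation removes the Δ6 desaturase, depleting both omega-6 and omega-3 C20 polyunsaturates. It leaves FAT-1, the omega-3 desaturase that converts arachidonate directly into eicosapentaenoic acid (EPA). So this supplement should also replenish the main product of the other branch. Dauer frequency could fall because EPA was restored, and we would risk buying the wrong panel with the last of the budget. Neither vehicle plates nor replication would reveal that. An EPA arm would help, but if both lipids rescued, I still wouldn't know whether arachidonate works without conversion. Blocking the conversion answers that.

I'm confident the paragraph shouldn't be approved as written, although I can't say which lipid matters. I'd make buying the arachidonate panel conditional on rescue persisting when fat-1 is also inactivated, and require a fatty acid profile confirming uptake before any failure to rescue sends the money to the other branches.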